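"These cells don't respond to red light" is the hasty conclusion when retinal pigment cells in fuel-free buffer show no change in their nitric oxide signal. With pyruvate, the same light raises the signal, possibly because of how that fuel feeds respiration. In general, a negative result holds only for the nutrition under which it was obtained.

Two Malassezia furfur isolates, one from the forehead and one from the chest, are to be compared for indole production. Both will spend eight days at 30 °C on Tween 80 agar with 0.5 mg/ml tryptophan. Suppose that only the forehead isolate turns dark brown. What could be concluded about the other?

Capacity is being inferred from one minimal recipe, where a shortage and an inability give the same reading. Match the parts:

- Unfuelled buffer corresponds to Tween 80 agar.
- Red light corresponds to tryptophan, the prompt to respond.
- The flat signal corresponds to the pale colony.

You could conclude only that the chest isolate browns poorly on this agar. Calling it a low producer could badly underrate it. Its neighbour's success doesn't clear the medium, because strains differ in how they fare on it.

Carbon and inorganic sulfur influence pigmentation alongside nitrogen, and this agar possibly supplies too little sulfur. Repeat the comparison on peptone-free mDixon and on sulfate-containing glucose, salts and lipid medium, with tryptophan-free controls. Call the isolate low only if it grows comparably, stays pale on both for about ten days, and is low in indoles by LC-MS.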